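When does replication merely make a wrong answer more precise? Consider counting mycobacteria as the colonies that grow from disinfectant-treated tap water. In stagnant samples, other survivors can far outnumber them, and extra plates will only confirm the wrong ranking of buildings.

Or consider summing fungal "plant pathogen" reads to judge disease pressure on potted grass. A treatment difference can rest on one fungus, probably a parasite of moss, however many pots are sampled. In each case the number being replicated includes something besides its target.

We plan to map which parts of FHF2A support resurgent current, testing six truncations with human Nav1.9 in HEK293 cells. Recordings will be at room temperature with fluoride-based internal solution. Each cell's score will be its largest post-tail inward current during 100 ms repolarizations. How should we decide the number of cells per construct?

This score is another mixed tally. Like the foreign colonies and the suspected moss parasite, a slow current enters it uninvited. It grows over tens of milliseconds, requires no FHF and is probably window current. Inactive truncations could look functional at any sample size.

FHF-mediated resurgence peaks about 2 ms after repolarization, so base the calculation on that early component.

1. Run a pilot with full-length FHF2A and with no FHF. Hold at −120 mV, pulse to +30 mV for 20 ms, and repolarize to between +10 and −100 mV.
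2. Overlay normalized traces. Fix an interval from about 4 ms until just before the slow current emerges.
3. Divide its largest leak-subtracted inward current by the peak transient current near −30 mV.
4. Log the late current separately. Do not count it as resurgent or subtract it.
5. Calculate cell numbers from the early score's variance near −85 mV, where resurgence is largest, and the smallest loss worth detecting.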